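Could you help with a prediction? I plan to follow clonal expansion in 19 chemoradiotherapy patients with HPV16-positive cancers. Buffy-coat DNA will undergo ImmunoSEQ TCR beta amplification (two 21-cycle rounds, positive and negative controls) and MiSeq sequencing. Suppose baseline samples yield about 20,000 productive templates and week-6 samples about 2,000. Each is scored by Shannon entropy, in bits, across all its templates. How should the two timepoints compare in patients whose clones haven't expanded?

My first thought is that Shannon entropy depends on how many clonotypes I see as well as how evenly they are represented. A sample of N templates cannot exceed log2(N) bits, so the ceiling is about 14.3 bits at baseline and 11.0 at week 6. That is a gap of 3.3 bits before any biology enters.

Would these samples come close enough to their ceilings for that to matter? Blood contains millions of clonotypes, against only thousands of templates sampled, so most rare clones appear once or not at all. If roughly 70% of templates come from that rare tail, tenfold fewer templates costs about 0.7 times 3.3, or 2.3 bits. Large clones contribute about the same entropy at either depth, so an oligoclonal patient would lose less, perhaps 1 to 1.5 bits. By comparison, one clone growing from nothing to 10% of a 12-bit repertoire would cost only about 0.8 bits. Sampling therefore outweighs even a substantial expansion.

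Could I rescue this by dividing by the log of observed richness, as the usual clonality score does? That helps, but richness itself changes with depth, so some bias remains. More sequencing reads won't help either, because the templates have run out, plausibly through treatment-induced lymphopenia.

I therefore expect week-6 entropy to be lower by roughly 2 to 3 bits in most patients without any expansion, for example from about 12.5 to 10.2. I would repeatedly subsample each patient's two samples to the same template count, about 2,000 or the smaller count, and compare week 6 with that downsampled baseline distribution. Unchanged repertoires should then look alike. To claim expansion, I would look for individual clones whose frequencies rise beyond sampling error, supported by a less depth-sensitive measure such as the unbiased Simpson index.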